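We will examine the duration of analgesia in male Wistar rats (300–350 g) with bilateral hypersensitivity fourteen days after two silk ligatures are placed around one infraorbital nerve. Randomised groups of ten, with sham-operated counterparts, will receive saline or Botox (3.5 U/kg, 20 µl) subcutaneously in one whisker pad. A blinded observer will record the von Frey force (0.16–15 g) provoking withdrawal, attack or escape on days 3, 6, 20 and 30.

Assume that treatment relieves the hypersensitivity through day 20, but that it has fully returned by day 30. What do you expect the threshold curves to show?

Botulinum toxin A cleaves SNAP-25 and reduces transmitter release from nerve terminals, including those of sensory neurons. Its effect develops over days and fades over weeks as the terminals recover. Von Frey testing finds the lowest force that provokes a response, so hypersensitivity appears as a low threshold and relief as a rise towards sham values.

The toxin can also weaken the injected whisker muscles, which raises the question of whether a higher threshold could simply reflect an inability to respond. For that to happen, the scored behaviours would have to depend on those muscles. Withdrawal, attack and escape use the neck, jaws and limbs, and about one unit per rat in the whisker pad should leave these movements intact. The toxin-treated shams would also reveal any general loss of responsiveness.

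The curves should therefore follow the assumed relief. Both sham groups should remain high throughout, probably near the 15 g limit. Ligated rats given saline should remain low on both sides, at roughly a few grams or less. Ligated rats given Botox should start equally low, rise clearly above the saline group on days 3, 6 and 20, and fall back to its level on day 30. With the bilateral hypersensitivity relieved, both sides should show this shape, although the rises need not be equal.

The design would show that a single injection gives analgesia lasting at least 20 days but less than 30.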